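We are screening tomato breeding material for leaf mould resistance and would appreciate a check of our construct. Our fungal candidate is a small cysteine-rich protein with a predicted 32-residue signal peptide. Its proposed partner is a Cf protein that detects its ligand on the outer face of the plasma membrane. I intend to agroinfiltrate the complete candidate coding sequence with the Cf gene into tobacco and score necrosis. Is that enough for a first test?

Necrosis reports recognition only when a usable form of the effector reaches the compartment where the receptor senses it. With intracellular receptors, that makes the amino terminus awkward to choose. Removing a long predicted signal peptide may take essential residues with it, while retaining it may prevent recognition. Those experiments call for the full-length protein and several staggered deletions.

Your Cf protein detects its ligand outside the cell, so secretion is exactly what you need. Keep the signal peptide and use the complete coding sequence as planned. The plant will process the protein itself, so the predicted position of cleavage does not determine your insert. A deletion series would mainly disrupt delivery to the apoplast.

Clone the spliced sequence from its native start through its stop, and verify the insert. Infiltrate the candidate with the Cf gene, each partner with empty vector, and a known extracellular recognition pair. Match the bacterial densities and repeat on independent plants. Consistent necrosis that needs both the candidate and the receptor is evidence of recognition.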